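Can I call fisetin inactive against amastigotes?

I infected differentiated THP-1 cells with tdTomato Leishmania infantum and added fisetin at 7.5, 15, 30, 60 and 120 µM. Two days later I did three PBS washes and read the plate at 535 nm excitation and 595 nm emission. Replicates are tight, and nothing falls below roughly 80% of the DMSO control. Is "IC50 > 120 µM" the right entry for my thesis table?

Best answer: Not yet, because that plate could look the same if most of the parasites had died. Fisetin is a flavonol aglycone, and from a few tens of micromolar it can contribute light through tdTomato filters despite emitting mainly green. That light can replace the signal you lose, and it may survive both PBS and blanking.

Base your table entry on microscopy. Run the same treatment on chamber slides, fix, and apply Giemsa. Under oil, tally amastigotes in 200–500 host cells for each culture. Work out burden as percent of cells infected × amastigotes per infected cell, convert it to inhibition with 100 × (1 − fisetin burden/DMSO burden), and fit a sigmoid curve.

There is little evidence on how the onset varies between cell lines, so find yours by dosing and washing parasite-free THP-1 cells. Keep a fluorescence point only if those cells stay within DMSO variation and the infected signal is not rising with dose.

Put a two-day CC50 and the ratio CC50/IC50 in the table too. Fisetin can harm macrophages at the doses that reduce infection.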